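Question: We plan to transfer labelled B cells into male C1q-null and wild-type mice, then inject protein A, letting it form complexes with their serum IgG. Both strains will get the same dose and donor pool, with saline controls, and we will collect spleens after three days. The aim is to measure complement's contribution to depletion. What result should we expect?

Best answer: Your comparison treats everything that follows from losing a gene as evidence about a single activity. Removing a component often disables something else too, making that activity seem more necessary than it is. Yeast researchers meet this when they eliminate integrase to block a retrotransposon's insertion. Recombination drops too far, because the protein also assists it in a way that needs no catalysis.

Your second variable is the IgG that each strain contributes. Expect roughly two-thirds of target cells to disappear in wild-types, and perhaps half as many in knockouts. That looks like a substantial role for complement, yet added IgG can erase the whole difference. The knockouts probably have a less suitable antibody pool, although the evidence is limited and that explanation is inferred.

Give both strains the same IgG before you interpret the gap. Normal total IgG is no reassurance, since some subclasses support full depletion and others none detectable. Add protein A and saline groups of each genotype that receive 1 mg of polyclonal human IgG intraperitoneally, 24 hours before transfer, and challenge four hours after transfer. Avoid monoclonals, which can make the challenge fatal. If the strains then match, report that C1q is not required when suitable IgG is available.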